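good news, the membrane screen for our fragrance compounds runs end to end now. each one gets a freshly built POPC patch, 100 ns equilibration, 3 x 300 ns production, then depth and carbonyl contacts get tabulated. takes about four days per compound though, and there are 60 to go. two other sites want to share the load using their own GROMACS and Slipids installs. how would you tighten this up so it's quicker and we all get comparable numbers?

I'd build one equilibrated POPC patch and send everyone the same frozen workflow. Reusing the membrane saves at most 10%, so most of the speed must come from sharing and running jobs concurrently. Three equal sites already cut 240 days to 80.

- Distribute one container with a fixed GROMACS version, Slipids folder, run settings and analysis script, since local copies can differ silently. If sites must use their own builds, ship the force field and verify checksums.

- For carbonyl contacts, start from the original Slipids POPC parameters. The 2020 update improves headgroup order but worsens sn-1 order and puts both esters at the same depth, with no change in area. Check upper-chain order against NMR and that the sn-1 ester lies deeper. The effect on your contacts is uncertain, so run one compound with both before freezing the choice.

- Parameterize all compounds at one site so charges are assigned consistently.

- Start replicas from different snapshots of the patch, allowing about 20 ns after adding solute, or longer if depth still drifts.

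- Truncate your existing runs to 100 and 150 ns. If depths and contacts hold within error, adopt the shorter length, keeping three replicas and extending those that disagree. Three 150 ns runs would roughly halve the cost.

- Benchmark two or three simulations per GPU, which often improves throughput for small patches. Hydrogen mass repartitioning with a 4 fs step can nearly double speed, but validate it against your 2 fs results first.

Before dividing the list, have every site run pure POPC and the same reference compound. Area per lipid, depth and contacts with each carbonyl should agree within replica scatter. Then assign compounds randomly, so site differences can't masquerade as chemical trends, and collect the trajectories centrally for reanalysis.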